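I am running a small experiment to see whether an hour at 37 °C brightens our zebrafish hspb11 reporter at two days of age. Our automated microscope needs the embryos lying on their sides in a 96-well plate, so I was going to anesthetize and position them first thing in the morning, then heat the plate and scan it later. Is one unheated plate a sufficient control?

Change the order first, so that the embryos are awake while heated. This reporter apparently responds to the muscle hyperactivity caused by warming, and tricaine during that hour erases the induction.

Let them move freely in their wells, then anesthetize and position them just before scanning, 4–5 hours later. Divide mean trunk fluorescence on the heated plate by that on the unheated plate. Since the evidence comes from one line, include separate tricaine wells on both plates during treatment, with 20–30 embryos per condition. Their ratio should remain near one.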